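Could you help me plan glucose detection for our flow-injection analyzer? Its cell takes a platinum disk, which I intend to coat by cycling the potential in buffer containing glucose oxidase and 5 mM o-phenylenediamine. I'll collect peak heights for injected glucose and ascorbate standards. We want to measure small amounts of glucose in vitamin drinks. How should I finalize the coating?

The customary test is whether the ascorbate peak almost vanishes after coating, but a film can achieve that while responding very poorly to glucose. On platinum-iridium wire coated at constant potential, 10 mM monomer gives about 50 times less glucose sensitivity than 300 mM, although both stop over 99% of the ascorbate current.

That effect isn't established for disks or potential cycling. Results also differ between labs, with the opposite direction reported for flow injection, so your analyzer needs a direct test.

1. Prepare several coatings from 300 mM monomer and several from your 5 mM solution. Keep enzyme, buffer, polishing and cycling identical.
2. Inject a glucose series with the same flow rate and injection volume throughout. Fit peak height against concentration over the linear range.
3. Inject 1 mM ascorbate and 1 mM glucose separately, and divide the ascorbate peak by the glucose peak.

Move to 300 mM only if its slope is clearly higher and its peak ratio lower. Otherwise, analyze the drinks with your 5 mM coating.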